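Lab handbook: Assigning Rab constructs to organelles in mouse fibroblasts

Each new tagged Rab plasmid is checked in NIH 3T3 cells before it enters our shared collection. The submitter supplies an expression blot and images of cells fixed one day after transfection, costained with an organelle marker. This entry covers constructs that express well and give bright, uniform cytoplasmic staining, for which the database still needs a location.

Repeat the staining with cytosol removed before fixation. Fixing first retains unbound Rab, which masks membranes. This is how overexpressed Rab12 can be missed at the Golgi with a tag on either end.

1. Gently wash live cells twice to clear the medium. Use cold acetate buffer (20 mM HEPES, pH 7.2, with 110 mM potassium acetate and 2 mM magnesium acetate).
2. **Add 40 µg/mL digitonin in buffer for 5 minutes on ice.** This is the essential step, because soluble protein can escape only before crosslinking.
3. Wash once to carry away released protein.
4. Leave in 5× buffer for 5 minutes, then wash in 1×. Salt removes loosely held protein, but its necessity is unproven, so use 1× if signal is lost.
5. Fix in 4% paraformaldehyde for 15 minutes to preserve what remains, then stain. Record the location as extraction-resistant.
6. Check unextracted, untransfected and soluble GFP controls, since these are HeLa conditions and outcomes elsewhere are inconsistent. Retained cytoplasmic GFP calls for more digitonin, while misshapen organelles call for less.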